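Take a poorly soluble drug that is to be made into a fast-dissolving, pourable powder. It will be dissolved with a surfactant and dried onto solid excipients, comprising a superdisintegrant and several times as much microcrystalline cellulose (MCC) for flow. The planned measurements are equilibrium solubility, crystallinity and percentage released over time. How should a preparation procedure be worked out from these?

A specialist would notice that the MCC is needed only for flow, yet would make up most of the solid on which the drug dries. It can do its job without ever meeting the solution.

Now consider what produces each measurement. Solubility describes how much drug the liquid eventually holds, and crystallinity describes molecular order. Early release also depends on water entering the granules and drug getting out. Favourable values for the first two therefore cannot guarantee the third.

Ezetimibe with croscarmellose and sufficient surfactant illustrates the gap. It is similarly soluble and mainly amorphous whichever way MCC is added, but drying with MCC halves early release and puts it below a dry blend. The likeliest account is that the drug becomes held within a cellulose matrix, while a small rise in crystallinity or slower disintegration of coarse granules containing proportionally less croscarmellose remain possibilities.

The direction is not universal, and results differ among laboratories: cannabidiol dried onto MCC and silica beats its dry blend. It follows that a procedure must test the order of addition at fixed composition, with a reference to show whether solvent loading helps at all.

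1. Load the superdisintegrant alone. For ezetimibe, dissolve 100 mg with 75 mg of polyoxyl 40 hydrogenated castor oil in 500 μL of ethanol and mix with 250 mg of croscarmellose.
2. Dry for 24 hours at 40 °C, sieve to 0.297–0.850 mm, and then add 1000 mg of MCC.
3. Dry an identical composition all together, keeping the same sieve fraction, and also make a dry blend.
4. Measure release from equal doses under identical conditions at 10 and 45 minutes, in triplicate.
5. Rank the means, allowing for the scatter between replicates.

Because postponing the MCC costs little, make that the working procedure, and abandon it only for a simpler one that releases no more slowly.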